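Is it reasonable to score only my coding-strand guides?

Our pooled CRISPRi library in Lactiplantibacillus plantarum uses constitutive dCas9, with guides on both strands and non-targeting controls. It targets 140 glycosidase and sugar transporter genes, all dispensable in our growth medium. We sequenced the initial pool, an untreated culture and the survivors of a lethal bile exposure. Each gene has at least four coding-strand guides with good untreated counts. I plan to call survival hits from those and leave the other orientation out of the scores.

Yes, that plan fits your library.

Leaving out template-strand guides loses hits when a screen includes highly dosage-sensitive essential genes, such as ribosomal genes. Constitutive dCas9 removes their strong guides before treatment, and the mild template-strand knockdowns become the only way to see their phenotype. Your targets are all dispensable, and their strong guides are still well represented, so there is nothing missing to recover. Template-strand guides should be nearly neutral for genes that tolerate a small drop in expression, and averaging them in would dilute your signal.

Convert counts to frequencies and calculate log2(bile/untreated) for each coding-strand guide. Average by gene, then calculate Z = (gene mean − null mean)/null standard deviation, using the non-targeting guides as the null. Compare each gene's guides with those controls by Mann-Whitney test and correct for multiple testing.

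Check log2(untreated/initial) for growth effects as you normally would, and confirm your leading hits by counting colonies of individual strains before and after bile exposure.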